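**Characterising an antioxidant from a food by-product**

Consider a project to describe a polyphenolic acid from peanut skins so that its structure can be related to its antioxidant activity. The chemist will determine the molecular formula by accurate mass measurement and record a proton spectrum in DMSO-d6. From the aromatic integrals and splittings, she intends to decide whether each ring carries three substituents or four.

A hurried reading could put a substituent where the molecule has a hydrogen. Salvianolic acid O invites exactly this mistake. Two of its carbon-bound protons, one aromatic and one oxymethine, give no visible peaks in DMSO-d6, yet both appear as broad singlets after a little D2O is added. That a peanut compound would share this behaviour is only a conjecture, but it is an easy one to check.

The chemist should first work out how many protons must be on carbon:

Expected C–H protons = total H − hydroxyl H − carboxyl H

If the integrals reach this number, she can proceed. If they fall below it, she should add a few microlitres of D2O to the tube already in use, record the spectrum under the same conditions, and compare the two traces. New peaks belong in the count even when they are much wider than their neighbours, and discarding them would preserve the original error. She should choose between three and four substituents only after the observed and expected counts agree.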